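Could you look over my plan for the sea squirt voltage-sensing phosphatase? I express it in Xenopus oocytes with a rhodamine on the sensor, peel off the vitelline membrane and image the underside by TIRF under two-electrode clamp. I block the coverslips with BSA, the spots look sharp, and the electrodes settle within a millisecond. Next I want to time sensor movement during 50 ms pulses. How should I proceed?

First, replace the BSA with a hydrated cushion of high-molecular-weight polyethylenimine (PEI). Apply about 8.6 mg/mL PEI (molecular weight about 750,000) in saline to clean glass for 30 minutes, rinse thoroughly and keep it wet. Membrane lying against glass charges slowly, whatever your electrodes report. BSA reduces sticking but adds only nanometres. PEI, despite its positive charge, maintains a conducting gap thin enough for TIRF. Use di-8-ANEPPS to check that the underside charges several times faster than your sensor moves. Submillisecond clamping is unproven, so confirm fast components by cut-open fluorimetry.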